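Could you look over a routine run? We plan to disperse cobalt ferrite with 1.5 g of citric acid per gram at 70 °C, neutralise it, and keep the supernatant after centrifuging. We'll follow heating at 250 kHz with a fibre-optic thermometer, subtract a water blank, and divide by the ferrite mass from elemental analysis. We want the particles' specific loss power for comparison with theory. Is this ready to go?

Most people would ask whether the field heats the thermometer, but your fibre-optic probe takes care of that.

What gives me pause is that you convert everything an assay detects into an amount of one active material. Whenever something else feeds the same signal, that material is overcounted, and an ordinary blank won't reveal it. Cell biologists meet this when they infer maximum glycolysis from acid release. Even cells given no sugar register some, probably through overestimated acidification or another acid source, so their capacity can be exaggerated.

Your elemental analysis will count metal whether or not it is still in a magnetic core. With iron oxide, your treatment often leaves about half the iron as dissolved complexes or fragments below 3 nm, which stay in the supernatant and hardly heat. Cobalt ferrite may etch differently, but any such loss would lower your watts per gram, and you might blame the theory.

So add a measurement of magnetic mass. Freeze a known volume of the final fluid at 250 K and sweep to about 5 T. Subtract water and holder, then extrapolate the linear high-field region to zero field, making sure that these magnetically hard cores have saturated. Divide the intercept by the specific magnetization of bare cobalt ferrite of the post-treatment size, scale to the heated volume, and normalize the power to that mass. Keep elemental analysis as a cross-check: the two masses should agree for a citrate-free dispersion.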